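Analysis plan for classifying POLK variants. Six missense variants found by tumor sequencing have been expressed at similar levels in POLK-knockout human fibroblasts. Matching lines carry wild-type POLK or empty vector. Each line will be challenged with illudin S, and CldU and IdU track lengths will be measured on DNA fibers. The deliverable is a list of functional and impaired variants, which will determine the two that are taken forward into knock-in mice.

The classification depends chiefly on when IdU is added. Illudin S affects replication increasingly over the hours after its removal, probably because it must be reduced before forming adducts. Labeling straight after exposure would keep the tracks closer together, but even empty-vector cells might look nearly normal, and impaired variants could be called functional. We will therefore include a drug-free interval.

The default interval is three hours. Support for that value is limited, and the delay in adduct formation is inferred. We will first run the wild-type and empty-vector lines with intervals of zero, one and three hours, then fix the shortest that clearly separates them. We will avoid extending it toward six hours, when fork collapse may complicate the readout.

Every line will then be processed as follows.

1. Cells receive 25 µM CldU for 30 minutes to record undamaged synthesis, and are washed.
2. They receive 50 ng/ml illudin S or vehicle for one hour.
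3. They are washed and held without drug or label for the chosen interval.
4. They receive 250 µM IdU for 30 minutes.
5. They are washed in cold PBS and harvested.

Tracks will be measured whether or not they touch the other color. With up to four unlabeled hours, forks can move far, finish or newly start, so tracks will not be paired. For each culture we will inspect both length distributions and calculate R = median IdU length / median CldU length.

A run is valid if vehicle R is near one for every line and treated empty-vector cells fall clearly below treated wild type. Wild-type R may stay near one, so it cannot confirm drug activity.

Variants that consistently resemble empty vector across independent runs will be classed as impaired, those resembling wild type as functional in this assay, and the rest as intermediate or unresolved. The two with the strongest reproducible impairment will be nominated for mice.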